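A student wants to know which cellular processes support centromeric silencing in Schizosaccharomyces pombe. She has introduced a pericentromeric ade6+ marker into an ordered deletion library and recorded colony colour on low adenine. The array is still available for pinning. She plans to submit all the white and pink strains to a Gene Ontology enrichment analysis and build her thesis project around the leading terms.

**Question 1. Is her proposed gene list a good input for the analysis?**

It is likely to be badly diluted. White colonies identify strong defects about as well as vigorous growth without adenine does, but pink colonies form a large class with few known silencing genes. Intermediate growth is roughly four times richer in them. One possible, unproven reason is that many deletions affect pigment independently of silencing. Her leading terms could therefore describe pigmentation, while real silencing pathways lose significance.

**Question 2. How should she build the list?**

She should pin the entire library in quadruplicate on adenine-free PMG containing any other required supplements, alongside wild type, clr4Δ and the mild mutant sir2Δ. A parallel plate with adenine will flag sick strains. After about five days at 32°C, adjusted so that sir2Δ is distinguishable from wild type, she should assign colony sizes to four classes: strong, intermediate, slightly above wild type and wild type. Every strain in the top two goes on the list, even if it was red. No strain gets a place simply for being pink.

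**Question 3. What should she check before trusting the enriched terms?**

Support for this rule is narrow, so she should calculate known silencing genes divided by total strains for each class of each readout. She should extend the list until known genes stop appearing and make sure mild ones are included. This fraction is only a proxy for accuracy, and some colour-only hits may be real.

Next, she should verify deletions by PCR in both the hits and the known genes she missed. RT-qPCR should show native centromeric transcripts at twice the wild-type level or more. Strains that fail can be retested with ura4+ at the same site to distinguish adenine-specific artefacts from general reporter effects. Her conclusions will not cover essential genes or enhanced silencing, and weak contributors such as SHREC may be missing.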